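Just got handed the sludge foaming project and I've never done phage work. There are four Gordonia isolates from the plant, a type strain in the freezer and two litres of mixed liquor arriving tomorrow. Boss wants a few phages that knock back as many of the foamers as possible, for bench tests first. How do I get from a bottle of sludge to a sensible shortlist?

Enrich on each of your five strains separately, purify what plaques, then test every phage against every strain. Start cultures today in PYCa broth at 28 to 30 °C, as Gordonia takes several days. The free SEA-PHAGES Phage Discovery Guide covers the techniques.

Tomorrow, handling the sludge at containment level 2, spin it down and filter through 0.22 µm. Mix 20 mL of filtrate with 20 mL of double-strength broth and 1 mL of culture, shake for two to three days, and filter again. Refrigerate spare filtrate.

Spot tenfold dilutions on soft agar lawns and allow two to five days. Disperse clumpy cultures with glass beads, avoiding Tween, which can block adsorption. Pick different-looking plaques, replate each three times, then flood nearly cleared plates with phage buffer to make stocks.

Spot dilutions of each stock on all five strains, counting only individual plaques as proof of infection. Host range can depend on the strain that last produced the phage, possibly through DNA methylation, so where you can, regrow candidates on a second strain and compare at equal titre before dropping narrow ones.

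Choose three or four that together cover the plant isolates, favouring clear plaques and titres above 10^9 PFU/mL, and keep growing each on the host that gave that coverage. Sequence them to drop duplicates and, where possible, temperate phages, then test foam height in aerated mixed liquor against an untreated control.

If a strain yields nothing, repeat the enrichment using foam or another plant's sludge. Gram stain fresh foam too, since these phages won't help if Microthrix dominates.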